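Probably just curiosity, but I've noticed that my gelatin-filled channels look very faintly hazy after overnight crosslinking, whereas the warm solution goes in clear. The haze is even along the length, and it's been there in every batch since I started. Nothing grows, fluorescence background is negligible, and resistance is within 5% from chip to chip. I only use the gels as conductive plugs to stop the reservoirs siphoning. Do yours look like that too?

A faint, even haze is normal for crosslinked gelatin, and nothing you describe suggests a problem. As the solution cools and crosslinks, the chains gather into slightly denser and sparser regions that scatter a little light. Small ions still pass through easily, and resistance within 5% between chips shows that your casting is reproducible.

As long as the plugs stop the siphoning, carry on making them the same way.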